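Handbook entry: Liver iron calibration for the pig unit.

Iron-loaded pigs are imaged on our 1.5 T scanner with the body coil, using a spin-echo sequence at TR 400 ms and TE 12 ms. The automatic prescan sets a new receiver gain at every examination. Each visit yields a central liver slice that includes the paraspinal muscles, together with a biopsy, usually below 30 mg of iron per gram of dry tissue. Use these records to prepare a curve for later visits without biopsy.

The receiver gain changes at every examination, so identical livers can appear with different intensities. Dividing by muscle can add more scatter than it removes when TR is short and gain, coil and scaling are fixed. Here there is real scaling variation to cancel, so use the usual ratio.

1. Draw a region of about 10 × 10 mm in uniform liver. Avoid vessels and artifacts, because they distort the mean.
2. Draw a matching paraspinal muscle region on that slice, because it shares the liver's gain.
3. Divide the liver mean by the muscle mean to obtain R, which removes that shared factor.
4. Fit ln(iron) = a + b × R, and predict iron as exp(a + b × R). Include pig as a random effect, because repeat visits are related, and let residual variance change with R.
5. Leave out each pig in turn and plot percentage differences from biopsy, because in-sample fits understate error.
6. Revalidate after a scanner change, because ratios can also differ between machines.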